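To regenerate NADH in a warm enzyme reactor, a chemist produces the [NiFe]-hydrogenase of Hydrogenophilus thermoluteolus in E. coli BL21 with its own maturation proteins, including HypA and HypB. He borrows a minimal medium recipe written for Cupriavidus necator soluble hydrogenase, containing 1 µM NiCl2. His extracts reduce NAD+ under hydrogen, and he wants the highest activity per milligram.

**Can he assume the borrowed dose transfers?**
No. It suffices for the autoinduced Cupriavidus soluble enzyme, but that organism's IPTG-induced regulatory enzyme can benefit from 100 µM. The reason is unknown.

**Why not simply add plenty?**
In some systems, 25–100 µM lowers activity. Reports conflict, so he must check his own strain.

**Which experiment settles it?**
He should compare growth and specific activity across 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, using three cultures apiece, and keep the smallest supplement that achieves peak activity.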